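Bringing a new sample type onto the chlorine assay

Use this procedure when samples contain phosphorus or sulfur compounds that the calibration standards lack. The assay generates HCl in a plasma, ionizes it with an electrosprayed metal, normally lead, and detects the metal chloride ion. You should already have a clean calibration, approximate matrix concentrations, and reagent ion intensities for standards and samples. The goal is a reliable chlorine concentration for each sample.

Reagent ions consumed by matrix acids become new ions that may remain reactive. With lead, phosphorus produces PbH₂PO₄⁺, which probably still ionizes HCl. Reagent depletion is therefore about triple the chlorine loss, and normalizing to it inflates results.

1. Choose multiply charged metals whose first aqueous chloride log K exceeds 1 and the nitrate value, since this points to gas-phase selectivity. Check nitrite, because the plasma supplies HNO₂, and avoid strong hydrolyzers, which provide few reagent ions.
2. Compare sensitivity, both alone and divided by total reagent intensity including hydrates, to separate reactivity from ion supply.
3. Raise the matrix level at constant chlorine to measure the true loss. Record relative chlorine response, S, and remaining reagent fraction, f, and scan for new metal ions.
4. Interpolate with S ≈ f + α(1 − f), where α is the new ions' apparent relative reactivity. Refit for each setup and matrix, because this relation is unvalidated.
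5. Check blanks for electrolyte chloride, then divide results by S. Confirm spike recovery, since existing evidence covers neither complex samples nor phosphorus above about 500 µmol/L.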